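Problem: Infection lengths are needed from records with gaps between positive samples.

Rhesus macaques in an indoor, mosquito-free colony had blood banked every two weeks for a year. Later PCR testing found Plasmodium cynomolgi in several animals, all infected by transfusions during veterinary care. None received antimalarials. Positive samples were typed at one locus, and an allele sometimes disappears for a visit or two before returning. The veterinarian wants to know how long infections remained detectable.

Fit the usual duration model with imperfect detection, and report its estimate with an ordinary two-sided credible interval. Start each infection at its transfusion date. Give durations a Weibull distribution with mean d, shape k and scale d/Γ(1+1/k), and include a per-sample detection probability, informed by closely spaced repeat samples if you have them. Sample clearance times and parameters together by MCMC, allowing infections to continue beyond the last visit.

Duration estimates need a different reading when liver relapses can bring back the same allele. A model that includes relapses then tends to cut long infections into short episodes, making its estimate a probable lower bound. Although P. cynomolgi can relapse, its dormant liver stages come only from sporozoites, the form that mosquitoes inject. These animals were infected by transfusion, so they have none. Leave relapse out of the model, and treat a returning allele as a continuing infection that was missed in between.

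As with any small dataset, check prior sensitivity and confirm that the fit recovers simulated durations.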